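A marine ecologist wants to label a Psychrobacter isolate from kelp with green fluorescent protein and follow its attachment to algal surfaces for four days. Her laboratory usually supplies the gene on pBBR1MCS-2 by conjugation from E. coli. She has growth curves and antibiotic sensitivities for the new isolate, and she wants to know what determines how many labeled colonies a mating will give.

Consider what must happen for one colony to appear. A recipient has to receive the plasmid, the DNA has to escape restriction, the plasmid has to replicate as the cell divides, and its marker has to protect the descendants. For N recipients, the expected count is

colonies = N × t × e × r × m,

where t, e, r and m are the probabilities of those four events, each given the preceding ones.

Longer matings and better donor ratios act on t. If r is zero, the product stays zero. This can happen with pBBR1MCS-2 in Psychrobacter despite its broad host range. Adding a replication module from a native Psychrobacter plasmid addresses r directly. With the same donor, backbone and marker, the other terms should be roughly alike, so comparing the two versions mainly tests replication. The procedure follows from this.

1. Obtain a shuttle with a native Psychrobacter replicon, an E. coli origin, a usable marker and an origin of transfer, such as pPS-BR. Alternatively, insert a native replication gene with its promoter and origin into pBBR1MCS-2, leaving the backbone's functions intact. Avoid close relatives of the isolate's resident plasmids, which may be incompatible.
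2. Mate the empty shuttle and the plain vector into the kelp isolate in parallel, and divide transconjugants by recipients for each.
3. If only the shuttle gives colonies, replication is the likely barrier. If neither does, check transfer with a permissive host, then investigate selection, restriction and other replicons.
4. Purify transconjugants and recover intact plasmid.
5. Grow them for four days without antibiotic, plate without selection, and calculate retention as resistant colonies divided by colonies tested.
6. Clone the fluorescent protein gene into the backbone that passes.

The value of r cannot be predicted from the genus name. Evidence of failure is limited, laboratories disagree, and the plain vector works in at least one strain. Step 2 checks which case applies here.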